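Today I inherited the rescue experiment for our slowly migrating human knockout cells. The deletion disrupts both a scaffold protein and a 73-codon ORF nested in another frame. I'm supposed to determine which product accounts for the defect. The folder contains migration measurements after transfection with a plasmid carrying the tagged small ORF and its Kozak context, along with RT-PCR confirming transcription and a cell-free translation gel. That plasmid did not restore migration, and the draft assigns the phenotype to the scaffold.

I should test the native leader and establish microprotein expression before assigning this phenotype. A failed rescue says nothing about function if ribosomes scanned past the start, and RT-PCR cannot exclude that. Sequence far upstream can promote expression enough to offset the AUGs it contains.

I'll compare the inherited plasmid with two that extend to the transcript's natural 5′ end, one intact and one with its upstream AUGs mutated. All three will end identically after the tagged ORF, so none supplies full-length scaffold. Then I'll measure protein and mRNA in the knockout cells.

Could the cell-free gel spare me this work? It can't, because the ranking can flip in extracts. Transfected mRNA could also understate the leader's benefit, so I'll use plasmids, as the rescue does.

The evidence for this behavior is confined to one gene, and my blots must show whether ours shares it. I'll repeat the migration assay with a construct that demonstrably expresses, alongside its start-codon mutant, which should lose both the band and any protein-dependent rescue. Until then, I'll mark the microprotein's contribution as unresolved.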